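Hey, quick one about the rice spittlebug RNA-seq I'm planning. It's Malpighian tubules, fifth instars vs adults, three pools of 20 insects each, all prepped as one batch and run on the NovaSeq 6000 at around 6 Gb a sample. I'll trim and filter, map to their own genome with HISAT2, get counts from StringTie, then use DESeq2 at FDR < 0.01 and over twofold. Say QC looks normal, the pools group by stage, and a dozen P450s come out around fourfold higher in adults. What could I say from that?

RNA-seq counts reflect how much of a transcript was present, multiplied by how efficiently it gets captured, amplified, sequenced and mapped. That efficiency varies with length, GC content and so on, but it's largely a property of the transcript, so it cancels when you compare the same gene between samples.

Could the workflow still manufacture a fourfold difference? It would have to treat those transcripts very differently in all three adult libraries than in all three nymph libraries. With one prep batch, the same platform and reference, and normal QC, there's no good reason for that. DESeq2 handles differences in depth and library composition, and 6 Gb is roughly 20 million read pairs at 150 bases, enough for technical noise in reasonably expressed genes to sit far below fourfold.

So you could say that these twelve P450 transcripts are about four times as abundant, relative to the rest of the transcriptome, in adult Malpighian tubules as in fifth-instar tubules. Report each gene's fold change and adjusted P value, with n as three pools per stage. Since tubules help metabolise and excrete foreign compounds, these are good candidates for stage-related differences in detoxification, particularly any in the CYP6 family. Whether adults actually clear a given compound faster would take an activity assay or knockdown, but you can state the expression difference with confidence.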